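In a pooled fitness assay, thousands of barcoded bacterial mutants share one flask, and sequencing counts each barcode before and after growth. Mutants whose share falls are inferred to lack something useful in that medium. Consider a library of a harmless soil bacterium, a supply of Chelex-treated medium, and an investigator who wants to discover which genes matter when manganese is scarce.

Barcode counts reflect growth, so a flask lacking only manganese can miss mutants that iron rescues, and 1 µM iron may suffice. Deeper sequencing cannot recover them.

Preculture the pool with manganese, iron and zinc omitted. Split it into that base, three flasks each receiving one metal at 1 µM, and one receiving all three. Keep barcodes whose loss manganese prevents, even when iron also prevents it. Evidence for masking is narrow, so inspect your iron flask. Finally, verify manganese specificity in individual strains, using calprotectin and a variant that cannot bind manganese.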